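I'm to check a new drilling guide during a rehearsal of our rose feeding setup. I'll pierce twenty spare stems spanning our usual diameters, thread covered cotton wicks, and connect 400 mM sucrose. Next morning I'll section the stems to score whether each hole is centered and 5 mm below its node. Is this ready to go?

A guide might suit only one stem thickness, but these plants cover our range.

I do notice a strong solution traveling on fibers, where drying can strand the solute. Sugar at 300 mM or above crystallizes even on protected rose wicks, probably through evaporation. In a growth experiment that could make sugar look ineffective, and I'd feed through a cut leaf rachis.

To mislead me, though, the loss has to affect something I score. The hole's position is fixed before any liquid flows, and crystals on the cotton can't move it. I'll run the rehearsal as written, section all twenty stems, and judge the guide by where the holes lie.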